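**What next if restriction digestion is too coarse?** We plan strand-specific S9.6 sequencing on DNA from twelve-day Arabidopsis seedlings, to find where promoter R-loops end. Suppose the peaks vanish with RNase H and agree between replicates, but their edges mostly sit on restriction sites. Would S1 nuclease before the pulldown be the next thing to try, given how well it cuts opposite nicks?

**Best answer:** Most people would question the antibody first, but peaks erased by RNase H answer that.

I would ask instead why you are choosing a cutter solely for what it removes. When the surviving piece is your measurement, any damage to that piece gets recorded as its natural outline.

Your surviving piece is the RNA–DNA hybrid. S1 may attack it, although that explanation is unproven. What is known is that, at the same unit dose as mung bean nuclease, S1 shifts boundaries and gives less faithful strand-specific maps. Your edges could leave the restriction sites, look like progress, and still be wrong.

Try mung bean nuclease next. It removes the displaced strand and cuts the junction while leaving the hybrid largely intact. Use 5 U in 100 µl overnight at 37 °C, extract with phenol-chloroform, sonicate to about 250 bp, and immunoprecipitate. Your peaks should keep their loci and strands while mostly becoming narrower.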